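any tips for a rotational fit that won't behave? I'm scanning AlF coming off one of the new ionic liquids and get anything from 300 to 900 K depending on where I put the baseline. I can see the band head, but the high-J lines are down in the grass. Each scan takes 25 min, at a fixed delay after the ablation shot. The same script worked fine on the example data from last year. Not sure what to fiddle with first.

Start by measuring the baseline independently. The temperature depends heavily on the weak high-J lines, so a small offset can masquerade as a hot tail. The script is probably fine.

1. Record the background with the probe firing before the ablation shot, interleaved through the scan if possible. Also take off-resonance points at your normal delay to catch plume glow, then constrain the baseline to those measurements.
2. Fit the whole spectrum directly, keeping negative points. Fix the linewidth and wavelength offset from the strong features, leaving only amplitude and temperature free.
3. Return to the band head every few minutes. If it changes by more than about 10%, correct for the drift, which otherwise looks like a temperature change.
4. Halve the probe energy and check that the signal halves, since AlF saturates easily and that distorts the contour.
5. If it's still loose, spend your 25 minutes on six to eight resolved lines or short windows, each with adjacent background. The population peaks near J = 13 at 300 K and J = 23 at 900 K, so aim to span roughly 10 to 35.

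Compare the band head with your reference liquid's too, since some anions, such as triflate, give little AlF despite plenty of exposed fluorine. If yours is much weaker, average longer or raise the ablation fluence, using the same fluence for all liquids you compare.

Before rescanning, overlay 300 and 900 K simulations on your data to see where extra averaging would separate them. If cleaner data leave systematic residuals, the distribution may not be thermal, so report a high-J to low-J ratio at your stated delay.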